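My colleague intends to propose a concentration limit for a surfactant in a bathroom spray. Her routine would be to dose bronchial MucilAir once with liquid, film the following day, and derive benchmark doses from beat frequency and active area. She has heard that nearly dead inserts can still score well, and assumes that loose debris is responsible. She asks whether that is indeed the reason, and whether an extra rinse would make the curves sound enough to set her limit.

Largely dead inserts do give high readings at some surfactant doses, but nobody knows why. Debris is one possibility and surviving ciliated patches are another, so she cannot count on rinsing. Taken at face value, those readings could flatten her curves and make the limit too generous.

She should measure resazurin viability relative to vehicle on each filmed insert, supported by lactate dehydrogenase (LDH) release and histology, and plot both readouts against it before modelling. Viable inserts with reduced area belong in the analysis. Low-viability inserts that pass her area threshold need viewing: attached beating cilia count as survivors in damaged tissue, whereas debris, drift or floating cells disqualify the reading.

If she finds false readings, she can start by withholding from both fits inserts under 50% viability with LDH or histological confirmation. That cutoff has not been validated and may remove real beating, so she should compare benchmark doses using 30%, 70% and every insert. With too few doses left, she should use the highest no-effect and lowest-effect doses. Either way, her limit must treat a dose that kills tissue as harmful, however lively the video.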